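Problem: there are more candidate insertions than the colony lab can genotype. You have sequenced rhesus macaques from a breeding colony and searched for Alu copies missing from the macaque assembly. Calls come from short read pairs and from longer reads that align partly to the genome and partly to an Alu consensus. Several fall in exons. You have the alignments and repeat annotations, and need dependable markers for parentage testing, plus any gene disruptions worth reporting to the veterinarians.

A list cleaned only with a small margin around annotated Alus can report broken genes that are intact and markers that do not exist. Reads from 7SL RNA genes and pseudogenes match the consensus because 7SL is Alu's ancestor. Meanwhile, normal pairs with extreme fragment lengths reach into existing Alus and suggest new copies hundreds of bases away.

To fix this, treat the two sources separately.

1. Extract the features named 7SLRNA, extend them 200 bp both ways, and remove all Alu candidates inside. RepeatMasker files them under srpRNA, so a SINE/Alu query skips them. Expect to remove very few calls, but they matter because true coding insertions are so scarce.
2. Measure fragment lengths in your macaque libraries. Extend every Alu-family feature by one fragment length per side, starting cautiously with an upper percentile. Remove overlapping calls that have only pair support.
3. Demand two or more fragments on each flank of a read-pair call.
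4. Let uniquely anchored split-read calls bypass the wide Alu mask. Fragment length does not affect them, and that mask would hide many real insertions. Do not mask unrelated repeats.

To confirm the fix, graph candidate density by distance from the closest Alu and closest 7SL, for each kind of evidence. The starting widths come from early human data and were never optimized, so extend them until the excess vanishes while counting known insertions lost.

Run PCR on a random draw from each method to estimate false discovery, and on exonic candidates separately, since a random draw can miss rare artifacts. Each method's sensitivity is the share of the other's confirmed calls that it finds. Together they give 1 − (1 − s1)(1 − s2), an overestimate if they share reads.

If you later switch to short split reads, test calls beside reference Alus first, and retain a narrow mask if false ones persist.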